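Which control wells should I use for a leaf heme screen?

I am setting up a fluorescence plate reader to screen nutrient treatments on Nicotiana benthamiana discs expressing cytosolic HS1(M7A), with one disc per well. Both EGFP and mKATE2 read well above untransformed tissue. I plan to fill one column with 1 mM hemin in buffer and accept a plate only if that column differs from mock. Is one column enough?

Change what goes in the column, or you may reject perfectly good plates. Discs sitting in surfactant-free hemin can give a treated-to-mock value near 1, even with a cytosolic sensor. The suspected reason is poor entry into the tissue, which a different detector cannot fix.

Build two controls around endogenous synthesis. For high heme, use the precursor 5-aminolevulinic acid (ALA) at 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, kept dark for about 24 hours. For low heme, inhibit ALA production with 125, 250 and 500 µM gabaculine for 24 hours, going higher if necessary. Include mock wells from equally old leaves.

Subtract tissue background, calculate EGFP/mKATE2, and divide by the mock ratio. Since heme quenches EGFP, ALA wells should land below 1 and gabaculine wells above it. Confirm that untreated ratios do not track expression. These controls also suit plastid and mitochondrial sensors, but scarcely move nuclear ones.

The evidence is limited and not all groups agree, so put hemin and both controls on a pilot plate before fixing your layout.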